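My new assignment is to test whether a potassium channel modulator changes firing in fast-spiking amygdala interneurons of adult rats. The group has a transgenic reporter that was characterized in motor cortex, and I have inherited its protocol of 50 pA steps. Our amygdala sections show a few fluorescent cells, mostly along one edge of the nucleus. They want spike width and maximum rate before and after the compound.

Before ordering the drug, I need to know what those cells are. Having so few, in such an odd place, could mean that the reporter has selected another population. A weak drug response might then just reflect patching the wrong neurons.

The mouse G42 line shows how large the mismatch can be. Its neocortical cells are fast-spiking, as are piriform PV-Cre cells, but its sparse piriform cells adapt and have approximately 450 MΩ resistance, 1.0 ms spikes and peak rates of 70 Hz. Merely allowing wider margins would not prepare me for that.

Here is my order of work.

1. I will stain for parvalbumin (PV) and compare the density and location of stained and fluorescent cells.
2. I will measure resistance gently and use ΔI = ΔV/R. At 450 MΩ, the inherited step would give over 20 mV. For such cells I would use 5–10 pA increments for passive measurements and about 10 pA near rheobase.
3. I will sample at 50 kHz, since 20 kHz handles 1 ms spikes but is coarse for fast-spiking controls.
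4. I will patch labeled neocortical cells in the same slices. Normal fast spiking there would argue against damage or poor technique.
5. I will record local benchmark cells using a broad PV-Cre driver.
6. I will extract resistance, time constant, rheobase, half-width, maximum rate, last/first interspike interval ratio, sag and interval variability. After converting each to z-scores across cells, I will cluster by Ward's method.
7. I will confirm marker expression in both groups. If the reporter cells cluster separately, the drug experiment moves to the validated Cre-labeled cells.

Our line may pass, since sparse labeling is only a warning: GIN is also sparse in piriform cortex and stays regular-spiking. The G42 figures are provisional and come from young mice, so my own recordings must decide for adult rats.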